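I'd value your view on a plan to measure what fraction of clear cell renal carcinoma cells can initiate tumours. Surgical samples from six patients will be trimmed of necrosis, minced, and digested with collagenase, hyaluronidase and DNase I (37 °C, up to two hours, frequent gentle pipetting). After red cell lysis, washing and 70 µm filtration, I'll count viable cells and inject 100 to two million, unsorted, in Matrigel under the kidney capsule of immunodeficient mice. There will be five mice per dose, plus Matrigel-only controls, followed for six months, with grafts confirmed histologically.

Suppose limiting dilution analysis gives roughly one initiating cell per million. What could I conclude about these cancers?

I'm thinking about where this assay grew up: blood and leukaemia, where cells come already suspended, tolerate handling, and can be mostly malignant. It assumes that the cells counted represent the cancer and arrive unharmed.

Clear cell carcinoma fits that poorly. Its large cells, laden with lipid and glycogen, are fragile, and I'd expect mincing and two hours of digestion and pipetting to destroy them preferentially. These tumours are also rich in leukocytes and vessels, so my unsorted viable count could be mostly non-malignant cells. Histology of the grafts wouldn't reveal that.

How far could this move the answer? If, roughly, 5 to 20% of survivors are malignant, one per million becomes one per 50,000 to 200,000 cancer cells. That alone wouldn't make initiators common, but survivors may also exclude dye while too damaged to grow, and healthy ones may fail in a mouse. Those losses multiply, and could add orders of magnitude.

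I could conclude only that about one per million recovered cells engrafts under these conditions, which probably substantially underestimates the cancer cells' capacity and doesn't establish a rare stem cell population. I'd measure CA9, CD45, CD31 and apoptosis in each suspension, compare its composition with sections, and express doses per healthy carcinoma cell. I'd also implant small undigested fragments, since takes from far fewer cells would implicate dissociation.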